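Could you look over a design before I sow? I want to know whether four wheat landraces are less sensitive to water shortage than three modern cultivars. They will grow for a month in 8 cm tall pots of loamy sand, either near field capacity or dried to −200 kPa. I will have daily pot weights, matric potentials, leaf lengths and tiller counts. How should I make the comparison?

Most people would divide dry growth by wet growth and call the lowest ratio the most sensitive to water shortage. However, your treatment can make loamy sand roughly three times harder to penetrate, and comparable resistance stunts young wheat supplied with all the water and nitrate it needs.

Why, then, do plants in dry pots end up small? Hardening may explain a good deal, but its contribution is unsettled. Water deficit could be responsible, with some entries emptying their pots earlier, and rationing nutrient solution also rations nitrate. The evidence covers only a few cultivars in one soil under controlled conditions. The plan below holds whichever explanation dominates.

1. Supply equal nutrients to both treatments, and use your pot weights to keep drying rates together.

2. Above all, measure resistance. Have plants dry spare, identically packed pots to your target, then test these and wet ones at 50 mm with a 2 mm, 30° cone penetrometer. Low, similar values make hardening controls unnecessary. A clear increase demonstrates hardening, though not its effect on your plants. For scale, 0.75 MPa stunts wheat, and smaller rises might too.

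3. Publish those values with the matric potentials.

4. If response to hard soil interests you, stand sand columns in nutrient solution with the water table 30 cm below the surface. From transplanting, load a 14 cm disc with 17 kg, giving controls foam dummies, for roughly 0.75 versus 0.2 MPa. Compare each trait's stressed-to-control ratio with its pot equivalent, without expecting tillering or biomass rankings to transfer. This has no proven benefit for selection and won't reveal hardening's share in the pots.

5. If you must identify the cause, begin by trying to manipulate soil strength and matric potential separately.

Unless you achieve that separation, write up the landraces as more, less or equally sensitive to soil drying.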